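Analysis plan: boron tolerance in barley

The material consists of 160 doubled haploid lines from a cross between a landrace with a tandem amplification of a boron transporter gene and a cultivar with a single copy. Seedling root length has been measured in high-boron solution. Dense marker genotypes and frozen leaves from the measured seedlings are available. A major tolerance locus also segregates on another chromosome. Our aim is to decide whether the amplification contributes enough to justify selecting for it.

We will measure transporter copy number in every phenotyped line by quantitative PCR against a single-copy reference. Arrays can change size within a cross, so markers may identify the landrace segment correctly yet misrepresent its dosage, causing a scan to miss a real effect.

Root length will be regressed on measured copies, major-locus genotype and their interaction. Because dosage may matter in only one background, we will report a slope and confidence interval for each, flagging sparse combinations. The amplification will be dismissed only if both intervals exclude a gain useful to breeders.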